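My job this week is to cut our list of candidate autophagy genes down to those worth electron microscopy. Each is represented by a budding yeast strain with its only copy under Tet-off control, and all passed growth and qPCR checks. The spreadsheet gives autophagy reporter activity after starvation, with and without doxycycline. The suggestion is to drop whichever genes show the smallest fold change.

That cut could discard our best candidate. If swapping a promoter has already crippled autophagy, doxycycline has little left to remove, and the strain could still pass both quality checks.

Before dropping anything, I need reporter readings from the wild-type parent alongside each strain and its native-promoter add-back, on and off drug. I'll rank by repressed activity divided by wild-type activity, adjusting for the drug's effect on wild type. A gene with a flat response stays in contention if its strain starts low and the add-back brings it up.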